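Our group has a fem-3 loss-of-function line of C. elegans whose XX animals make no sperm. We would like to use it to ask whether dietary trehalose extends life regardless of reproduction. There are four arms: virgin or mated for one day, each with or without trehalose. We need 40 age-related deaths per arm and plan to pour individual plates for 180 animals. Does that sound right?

I would provisionally prepare for at least 400. In fog-2 females, which also lack sperm, vulval rupture can claim over half of virgins, whereas wall desiccation is negligible. A day of mating largely removes rupture but replaces it with internal hatching in about half. Only 40–45% of either group may reach an age-related death.

Evidence is mixed across laboratories even for fog-2, and your mutation and supplement could change the rates. Proceed in this order.

1. Define rupture, then pilot all four arms through the end of life, noting when and why each animal leaves.
2. Divide 40 by each arm's retention. Until you have that figure, use 0.40 for 100 animals per arm, or 0.33 for 122.
3. Divide the mated arms' numbers again by your mating success rate.
4. Compare causes of loss across arms, and analyze survival both with rupture and hatching censored and with them scored as deaths.

If trehalose changes which animals rupture or hatch larvae internally, the remainder could appear longer-lived without aging more slowly.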